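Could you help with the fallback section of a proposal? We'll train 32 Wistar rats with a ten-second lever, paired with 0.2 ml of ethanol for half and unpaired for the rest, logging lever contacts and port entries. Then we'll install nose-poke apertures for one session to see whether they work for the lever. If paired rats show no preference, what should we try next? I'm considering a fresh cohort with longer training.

Before budgeting for more rats, consider that your whole verdict rests on their first encounter with a task. Performance on a first attempt can lag behind motivation, so a test stopped there may come out flat however well the earlier training went. Your rats could value the lever without yet showing it in their choice of aperture, and you would discard a successfully conditioned cohort.

Ethanol cues can behave this way. Preference may appear in the second and third tests, or wait until the fourth, and may be limited to sign-trackers, the animals that engage the lever in training. Neither exploration of the apertures nor gradual learning has been shown to be the reason, and brief habituation doesn't ensure an immediate effect. Findings vary between laboratories, and food cues commonly need just one session, so see what happens in your hands.

The next thing to try is therefore the same rats on the next day. Better still, write four daily unrewarded tests into the main design. Give 2.5 seconds of lever for each of the first three active pokes, then use variable-ratio 2. Classify sign-trackers from your contact logs, and plan to compare them with the remaining paired rats. Analyse group, aperture and session together, correcting for multiple comparisons, and inspect both apertures on every day, since a preference can come and go.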